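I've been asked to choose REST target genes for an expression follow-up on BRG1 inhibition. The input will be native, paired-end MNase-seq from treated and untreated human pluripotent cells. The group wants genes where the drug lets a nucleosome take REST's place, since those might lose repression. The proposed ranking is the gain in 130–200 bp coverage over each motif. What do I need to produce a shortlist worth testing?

My ranking assumes that coverage over the motif means histones. But REST sites can leave central fragments around 122–137 bp, partly inside that window. If REST protects them, a gain could even mean more REST. I can't assume that either, since findings on factor versus fragile nucleosome differ from lab to lab.

I'll first plot length against motif distance for each condition. The sizes I have in mind are averages from one iPSC line and its neural derivatives, so they guarantee nothing about our cells or any single gene.

If the central cloud crosses 130 bp, I'll score the flanks using roughly 162–188 bp, check that the arrays stand clear of the center, and score central fragments separately. Long reads alone could miss the very nucleosomes we want, should those be fragile.

Replacement also needs direct evidence, which means REST ChIP with and without drug, and H3 ChIP at light and heavier digestion. I'll request both now, and list a gene as a replacement candidate only where REST falls and H3 rises.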